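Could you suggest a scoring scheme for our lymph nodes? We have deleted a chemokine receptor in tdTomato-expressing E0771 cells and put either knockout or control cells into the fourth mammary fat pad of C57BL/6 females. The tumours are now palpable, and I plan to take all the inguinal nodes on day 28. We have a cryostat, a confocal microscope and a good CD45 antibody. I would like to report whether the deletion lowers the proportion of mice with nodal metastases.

Order CD21/35 and IgD antibodies before you harvest. Your hosts are immunocompetent, so expect tdTomato to build up on follicular dendritic cells with or without metastasis. These stromal cells lack CD45, and counting them could hide a real knockout effect.

1. Replace day 28 with a common tumour size, so that slower growth cannot masquerade as reduced spread. Note weights and elapsed days.
2. Fix each node and cut at least three well-spaced levels.
3. Image native tdTomato with DAPI, CD21/35 and IgD. Reject lacy fluorescence on CD21/35-bright networks within IgD-outlined follicles. This matters most.
4. Use CD169 and LYVE-1 on adjacent sections to recognise macrophages and lymphatics, and reject ingested specks.
5. On coded slides, accept only whole, nucleated cells with red cytoplasm throughout and none of those markers. Take z-stacks beside follicles.
6. Call each mouse using a cutoff chosen now. Report burden as 100 × summed confirmed tumour area / summed node area.

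This advice rests on one mammary model, so record the rejected follicular area to check its importance in yours.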